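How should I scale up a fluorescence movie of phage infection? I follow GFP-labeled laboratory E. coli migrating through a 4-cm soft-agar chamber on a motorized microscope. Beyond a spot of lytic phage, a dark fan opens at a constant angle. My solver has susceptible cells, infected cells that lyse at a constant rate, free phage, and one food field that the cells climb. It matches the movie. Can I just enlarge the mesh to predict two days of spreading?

Change the model and enlarge the experiment first. Your chamber shows only the opening phase, and your solver has two simplifications that can make that phase look permanent. The dark fan contains unconsumed attractant. Given room, bacteria on both flanks can curve toward it and reunite, confining the infection to a small cusp that moves with them.

Make the two essential repairs first. Represent nutrient R and attractant a as distinct fields, since combining them can produce falsely straight borders. Then replace constant-rate lysis from one compartment with a chain of L ≈ 1/CV² stages. Here CV is the latent period's standard deviation divided by its mean, so a CV of 0.2 calls for 25 stages.

Complete the equations by letting infected cells consume and migrate without division. The chemotactic velocity is χ∇ln[(1+a/a₋)/(1+a/a₊)], with lower and upper sensing limits a₋ and a₊. Define f = R/(R+K), where K is the half-saturation constant for growth, and make the lysis rate ηf and the burst size 1+βf. This restrains clearing behind the front. Smoothly disable phage reactions below one virion per mesh cell so that vanishing densities cannot start infections. Calibrate χ and cell diffusion against measured front speed.

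For validation, passage edge cells until their speed settles. Inoculate a corner of a 24-cm dish of 0.2–0.3% agar, put titrated phage about 2 cm ahead, and cover with mineral oil. Use tiled imaging or a camera for about 48 hours. Difference consecutive frames and compare the front contours with your simulation. Look for a gap width that stops changing and an infection moving at front speed. Finally, predict another inoculation geometry with the parameters frozen.

Continued transport is not guaranteed. Simulations suggest that infected cells must retain most of their chemotactic responsiveness, but this lacks direct measurement, so vary that parameter and see whether your forecast survives.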